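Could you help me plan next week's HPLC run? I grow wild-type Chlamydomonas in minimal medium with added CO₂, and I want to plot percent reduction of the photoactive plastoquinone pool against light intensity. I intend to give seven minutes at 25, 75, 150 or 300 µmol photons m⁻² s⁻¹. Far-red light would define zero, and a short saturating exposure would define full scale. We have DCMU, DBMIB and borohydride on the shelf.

Make the reduced fraction of total plastoquinone your main vertical axis. Your proposed full scale may correspond to only about half of the total, while minutes of moderate light can reduce around two-thirds. The likely reason is that plastoquinol exchanges with stored plastoquinone as illumination continues. Here is how I would run it.

First, load 10–15 million cells onto each glass-fiber filter and illuminate them there, keeping all four treatments at seven minutes. Leave the lamp on while you grind in dry-ice-cold ethyl acetate.

Next, make references from the same cultures. For F_ox, give ten minutes of far-red light above 700 nm at 50 µmol m⁻² s⁻¹, and check it with 20 µM DCMU. For F_red, give 30 seconds of white light at 2,000 µmol m⁻² s⁻¹, with and without 5 µM DBMIB added a minute ahead. A match suggests that you saturated the quickly accessible pool, but your longer treatments can still go higher. Two hours of darkness with aeration or under anoxia should land near the low and high references, respectively. Skip qL as a check, since it can remain near one while plastoquinone is strongly reduced.

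Then divide every extract and fully reduce one portion with 5 mM NaBH₄. Calculate F as the untreated plastoquinol signal over the treated signal. Plot F against intensity, draw both references as horizontal lines, and state the spectrum and duration.

In a second panel, show 100 × (F − F_ox)/(F_red − F_ox), and let the axis extend past 100%. Clipping would create a false plateau. Label it as an index, and carry through the reference errors, because a denominator near 0.3 magnifies them.

Finally, if any intensity overshoots, sample it at several times and measure total plastoquinone per cell. Exchange is only inferred, and this will help you tell recruitment from new synthesis.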